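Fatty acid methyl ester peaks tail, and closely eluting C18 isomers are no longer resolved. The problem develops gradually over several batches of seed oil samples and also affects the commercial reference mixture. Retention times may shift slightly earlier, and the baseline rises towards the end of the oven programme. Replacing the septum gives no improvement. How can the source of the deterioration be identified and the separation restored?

The likeliest cause is nonvolatile sample residue in the liner and column inlet. The rising baseline suggests there may also be stationary phase damage from oxygen, heat or acid carryover. Because the reference mixture is affected, the fault lies in the instrument. Rerun it after each step:

1. Check for leaks with an electronic detector, verify carrier flow and replace spent oxygen traps. Do this before any bakeout, since hot polar phases oxidise readily.
2. Fit a new deactivated liner, O-ring and inlet seal. Recovery points to inlet contamination.
3. Trim 0.5 to 1 m from the inlet end, reinstall at the specified depth and update the column length. Recovery indicates a fouled column head.
4. Purge with carrier for 15 minutes, then condition for one to two hours within the isothermal limit. Run a blank programme. A falling baseline suggests contamination, whereas persistently high bleed indicates damage.
5. Replace the column if bleed, early retention and poor resolution persist, because lost phase cannot be restored.

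To prevent recurrence, check methylation by TLC, as unconverted oil accumulates in the inlet. Wash extracts to neutrality, dry them over sodium sulfate and consider a guard column. Tracking the resolution of methyl oleate and cis-vaccenate with each batch will give early warning.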